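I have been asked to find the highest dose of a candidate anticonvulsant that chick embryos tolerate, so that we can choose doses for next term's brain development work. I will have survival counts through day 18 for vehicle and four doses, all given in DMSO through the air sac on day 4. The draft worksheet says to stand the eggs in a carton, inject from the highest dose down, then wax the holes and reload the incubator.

The waxing comes last, which means my top-dose eggs would stand longest and my controls shortest. Just a few minutes upright is said to cost embryos, probably because they float directly below the pooled DMSO. I could get a convincing dose-response curve from waiting alone and set next term's doses too low.

I will rewrite the worksheet around finishing each egg. With labels written and paraffin melted, I will disinfect, drill, place 20 µl on the intact inner membrane, seal and lay the egg on its side within seconds. Only then will I touch another. I will randomise the eggs, interleave doses and keep incubation horizontal.

I know of no controlled measurement of the upright penalty, so I could not subtract it afterwards. I will first pilot vehicle against uninjected eggs. If vehicle losses far exceed a tenth, I will examine my timing and membrane damage before reducing the volume.

Before I call any dose tolerated, I also need tissue concentrations from a few embryos per group to show that the drug arrived.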